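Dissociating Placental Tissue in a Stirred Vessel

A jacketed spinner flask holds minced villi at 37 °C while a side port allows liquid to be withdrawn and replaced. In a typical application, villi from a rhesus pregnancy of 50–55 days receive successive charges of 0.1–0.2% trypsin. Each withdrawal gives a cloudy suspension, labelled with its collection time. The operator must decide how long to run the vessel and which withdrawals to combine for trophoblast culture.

Ending the run early to avoid stroma can leave the best trophoblasts in the flask. Set aside the first 50 minutes of digest, then collect five 30-minute charges of 0.2% trypsin, adding serum to 10%. After Percoll separation and 24 hours of culture, expect roughly nine in ten late cells to be cytokeratin 7-positive and vimentin-negative, with little stroma. Early withdrawals give far fewer cells, many carrying both markers. These timings rest on limited evidence and stirring may shift them, so initially count and double-stain each withdrawal separately.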